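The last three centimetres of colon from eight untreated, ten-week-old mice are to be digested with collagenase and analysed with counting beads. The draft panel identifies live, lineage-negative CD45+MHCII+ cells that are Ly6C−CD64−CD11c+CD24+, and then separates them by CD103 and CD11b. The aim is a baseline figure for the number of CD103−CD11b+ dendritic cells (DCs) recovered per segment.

Three populations satisfy this gate, so its count is N = C + D + M. Here C denotes CD14−CD26+ DCs, D denotes CD14+CD26+ DCs, and M denotes CD14+CD26− macrophages, which lack CD64, F4/80, CD88 and CX3CR1. D + M is roughly 30% of N.

The target is C + D. Excluding CD64 leaves M in, while excluding CD14 takes D out. Therefore, stain CD14 and CD26 together and calculate, for each mouse:

Recovered DCs = N × fraction in both CD26+ gates.

These assignments remain provisional, so check sorted cells' morphology and zymosan uptake.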